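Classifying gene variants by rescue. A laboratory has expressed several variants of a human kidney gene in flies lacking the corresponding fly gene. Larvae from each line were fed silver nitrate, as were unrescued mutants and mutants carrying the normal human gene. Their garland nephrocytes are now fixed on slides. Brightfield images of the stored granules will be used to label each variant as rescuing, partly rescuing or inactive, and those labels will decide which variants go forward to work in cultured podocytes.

A quick set of photographs could label a working variant inactive. Its cells may hold plenty of silver in yellowish inclusions that barely register, while a line previously inspected under UV may look better merely because the light has browned its granules.

Make that permanent browning part of the procedure. Record any fluorescent tags first, with equal exposures, since UV can bleach them. Centre each cluster using transmitted light, then illuminate it with a mercury lamp through the DAPI filter for about 10 seconds. This time is a starting value, so confirm on spare rescued cells that longer exposure adds no colour. Treat every cluster of every line alike, without changing the optics or irradiating a neighbour twice. Then collect brightfield focus stacks, using one camera setting chosen on developed cells carrying the normal gene.

Assign labels only from these images, after confirming that similarly irradiated cells from silver-free larvae have no brown granules. A line that remains as empty as the unrescued mutant is now a credible failure. Keep the categories broad, because a granule twice as dark need not contain twice the silver.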